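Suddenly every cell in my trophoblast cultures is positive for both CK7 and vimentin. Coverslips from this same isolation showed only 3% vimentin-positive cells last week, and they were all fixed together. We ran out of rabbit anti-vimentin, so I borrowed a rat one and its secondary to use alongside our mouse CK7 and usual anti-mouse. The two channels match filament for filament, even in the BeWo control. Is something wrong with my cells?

Your cells are almost certainly fine. Most likely, your anti-mouse secondary recognises the rat primary, or the borrowed anti-rat recognises mouse CK7. The latter fits best, because BeWo cells should lack vimentin, yet show the keratin pattern in both channels.

- To confirm, stain BeWo with mouse CK7 and only the anti-rat secondary. Filaments demonstrate cross-reactivity. Switch to an anti-rat cross-adsorbed against mouse, and an anti-mouse adsorbed against rat. Check the datasheets, since even "highly cross-adsorbed" versions may omit those species.
- If that test is blank, image CK7 with only anti-mouse in both channels. Signal in both means bleed-through, so scan sequentially or use better-separated fluorophores.

Meanwhile, stain each marker on a separate coverslip, or reorder the rabbit antibody. You should see about 3% again.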